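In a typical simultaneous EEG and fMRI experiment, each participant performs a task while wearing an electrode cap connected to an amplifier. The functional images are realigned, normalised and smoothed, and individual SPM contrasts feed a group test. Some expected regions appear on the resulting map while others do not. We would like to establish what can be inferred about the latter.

Write a voxel's intensity as Y(t) = aS(t), where S is the undisturbed signal and a is a local attenuation factor. Near EEG equipment, probably because of the cables, a can fall below one.

SPM admits the voxel only if Y always exceeds 0.8 times the global mean. Tissue of average brightness is thus rejected after losing about a fifth of its intensity. Since the group mask is the intersection of individual masks, one rejection means that no group statistic exists there, whatever p value you choose. Hence the essential step is to view all masks on the anatomy and match their holes against dark patches in the mean images.

Now average the smoothed series over time, giving M = a × mean(S), and average M across participants, giving G. Wherever M is safely above zero,

Y(t) × G / M = G × S(t) / mean(S).

The individual factor cancels. If excluded cortex retains signal, apply this to every volume, re-estimate both levels and inspect the new masks.

Attenuation common to everyone survives in G and calls for a lower intensity threshold with an explicit brain mask. Temporal signal-to-noise is unchanged. Empirical support is limited, so regress your estimates on 1 − M / G to look for residual influence.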